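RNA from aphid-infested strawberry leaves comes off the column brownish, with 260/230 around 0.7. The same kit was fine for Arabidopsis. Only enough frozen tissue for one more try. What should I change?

Replace the kit lysis with a CTAB extraction. Strawberry is far richer than Arabidopsis in phenolics, which oxidize brown, and polysaccharides, and both lower 260/230.

Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, adding 2% beta-mercaptoethanol just before use. Grind in liquid nitrogen and tip 50 to 100 mg of still-frozen powder into 1 mL of buffer at 65°C. Incubate for ten minutes, then extract twice with 24:1 chloroform:isoamyl alcohol in a fume hood. Add a quarter volume of 10 M LiCl to the aqueous phase, leave overnight at 4°C, and spin cold at 12,000 g or more for 25 minutes. Wash twice with 70% ethanol and dissolve in 30 µL of water, then treat with DNase. If you need small RNAs, precipitate with isopropanol instead, as LiCl recovers them poorly.

Rehearse on spare strawberry leaves of similar age, ideally stressed ones, and commit your samples only once you get colorless, intact RNA with 260/230 above about 1.8. If you prefer columns, try Sigma's Spectrum Plant Total RNA kit on those practice leaves.

Keep the brown eluates, too, since LiCl reprecipitation may clean them enough for RT-qPCR.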